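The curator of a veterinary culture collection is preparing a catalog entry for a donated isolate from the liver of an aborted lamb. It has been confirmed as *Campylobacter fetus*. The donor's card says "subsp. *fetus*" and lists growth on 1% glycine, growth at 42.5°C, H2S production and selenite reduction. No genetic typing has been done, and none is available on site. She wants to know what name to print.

**1. The essential step is to retest at several glycine concentrations and require growth above 1.1%. Why?**

Subsp. *venerealis* may keep growing up to 1.1%, so passing at 1% leaves both subspecies possible. The ovine source favors *fetus* without proving it.

**2. How should the curator run the test?**

She can use 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, calculated on the final volume with blood. Paired plates receive a McFarland 1 suspension and about three days of microaerobic incubation at 36–37°C. Neither this range nor the cutoff is well validated, so she should include genotyped *fetus*, classical *venerealis* and biovar intermedius. All must grow at zero, and only *fetus* beyond 1.1%.

**3. Can the card's other results decide the entry?**

They cannot. Intermedius also produces H2S and reduces selenite, and growth at 42.5°C is inconsistent. She should print presumptive *fetus* only after clear growth beyond 1.1%, listing the concentrations used. If growth stops sooner, the isolate is presumptive *venerealis* biovar intermedius and needs outside genetic confirmation.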